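Comparing a bacterial deletion mutant with its parent is meant to reveal whether the missing protein provokes immune cells. But macrophages can swallow more of the mutant, and the extra load probably props up their cytokine release, hiding weaker stimulation per bacterium. Any readout with a second contributor can flatter the cases that have more of it. Array users should bear this in mind with requests like the following.

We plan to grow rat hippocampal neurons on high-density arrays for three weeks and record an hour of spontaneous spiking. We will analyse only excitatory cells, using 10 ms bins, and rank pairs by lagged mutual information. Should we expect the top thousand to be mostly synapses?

This ranking also has a second contributor that can lift undeserving cases. As extra uptake can substitute for potency, predicting a cell's silence can substitute for predicting its spikes. Simulated excitatory cells can yield many high-scoring anticorrelated pairs, mostly unconnected, so your list may overstate the wiring. The proportion in cultures needs measuring.

Bacterial loads have to be matched, but these pairs can simply be removed. Plot each score against lagged correlation, report the negative share of your thousand, and retain only positive pairs as candidates. If spike times are precise and delays differ, a wrong lag can turn true synapses negative. In that case, begin with a lag scan at about 1 ms and use the sign at each cross-correlation peak, validating this untested combination by simulation.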